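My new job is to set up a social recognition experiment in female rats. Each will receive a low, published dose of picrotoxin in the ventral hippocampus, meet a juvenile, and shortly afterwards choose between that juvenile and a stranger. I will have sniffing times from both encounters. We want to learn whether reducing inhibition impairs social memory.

I need more than choice scores. In male Lister hooded rats, supposedly subconvulsive ventral doses cut object sampling and can leave most animals shaking, without aversive stress. I should watch for both in females, particularly as labs report different outcomes. Dorsal inactivation also impairs those males' novelty preference at one minute, so I'll include it if we need to establish hippocampal dependence.

I'll start with drug versus saline, counting shakes and convulsions for 30 minutes and timing first-encounter sniffing. While either is abnormal, I'll report any deficit as lower social novelty preference, with those changes named.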